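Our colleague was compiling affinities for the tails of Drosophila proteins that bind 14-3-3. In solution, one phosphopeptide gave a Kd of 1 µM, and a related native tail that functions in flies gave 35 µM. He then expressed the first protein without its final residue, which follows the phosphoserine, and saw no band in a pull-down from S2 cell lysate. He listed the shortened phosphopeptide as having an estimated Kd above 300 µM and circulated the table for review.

Replace that entry with a provisional 3 to 25 µM, scaled from the parent, and measure affinity and phosphorylation separately. The shortened phosphopeptide may well bind more tightly than the functional relative. This scaling comes from only two related channel tails, so it is a starting guess for a fly protein.

The missing band cannot supply a Kd. With 14-3-3 in excess at concentration P, occupancy is approximately f × P/(Kd + P), where f is the phosphorylated fraction. The last residue can serve the kinase as well as 14-3-3, and weaker binding may leave the phosphate exposed to phosphatases. Moderate damage to both terms can erase a band, and a pull-down is only a coarse threshold to begin with.

First, have the shortened phosphopeptide synthesised with a label. Titrate about 10 nM with protein from 1 nM to about 100 µM, using unphosphorylated peptide as the control. Fit signal = baseline + amplitude × P/(Kd + P), then repeat with points clustered around the fitted Kd. Try both fly isoforms, since a weak isoform alone could miss binding. Compare all three tails with the same isoform and method, because surface and solution values can differ severalfold.

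Second, compare the parent and the deletion in a kinase reaction kept short enough that a slower substrate cannot catch up. Estimate f in S2 cells on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine samples to identify the bands.

Third, if there is a neighbouring phosphosite, test singly and doubly phosphorylated peptides. A phosphate immediately upstream can push Kd into the hundreds of micromolar, which makes kinase-treated material an unreliable substitute.

Finally, set the measured Kd beside the native tail's 35 µM. If the mutant binds at least as tightly, affinity alone would not explain a failure in cells, and he should look to phosphorylation and other binding partners.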